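Strip away something's biological surroundings and you may strip away its defences. Free hantavirus is strongly inactivated by the detergent SDS, for instance, whereas infected cells can stay infectious after unheated treatment, possibly because the gluey cell debris offers cover.

Heartworm larvae reared in culture can stop moving at a small fraction of the drug dose needed for animal-reared ones, probably because they develop badly. The mechanisms may differ, but both laboratory stand-ins overstate vulnerability.

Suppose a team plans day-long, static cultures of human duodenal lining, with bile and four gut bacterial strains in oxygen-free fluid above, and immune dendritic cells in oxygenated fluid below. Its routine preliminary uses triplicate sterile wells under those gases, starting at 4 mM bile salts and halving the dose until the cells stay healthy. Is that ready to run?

The sterile lining is another stand-in, deprived of its bacteria as the virus was of its cells and the larvae of their host. It will probably send the team below a perfectly usable dose, and less bile may then let the bacteria overgrow.

The plan needs changing. On limited evidence, and for reasons unknown, fasting levels of bile and resident bacteria can each destroy this lining while leaving it unharmed together. The team should test 0, 2, 4 and 8 mM in fully assembled cultures, checking survival and leakiness against wells with neither ingredient. The passing dose closest to 4 mM wins, even if it kills sterile cultures.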